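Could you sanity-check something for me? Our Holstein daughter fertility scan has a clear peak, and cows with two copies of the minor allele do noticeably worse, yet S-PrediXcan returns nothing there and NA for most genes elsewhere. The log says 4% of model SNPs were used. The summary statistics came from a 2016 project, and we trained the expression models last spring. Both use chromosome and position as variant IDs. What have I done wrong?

Most likely your files are on different genome assemblies. A 2016 cattle project probably used UMD3.1, while last spring's models probably use ARS-UCD1.2 or a later release, so position-based IDs would rarely match. With 4% of SNPs used, the empty result tells you nothing about the biology.

1. Confirm it by looking up a dozen chip SNPs in both assemblies. If the positions already agree, check chr prefixes, separators and allele columns.
2. Move the GWAS to the models' assembly using SNP names or liftOver, rebuild the IDs, and align effect alleles, dropping A/T and C/G SNPs you can't resolve.
3. Rerun, aiming for at least 80% of model SNPs used. If it stays low, you probably have chip results against sequence-based models. Impute the genotypes or summary statistics, or retrain on the shared SNPs.
4. Compare the three genotype means. If heterozygotes resemble the common homozygotes, the locus is recessive, and additive statistics dilute its signal. In that case, test both recessive codings if you can get the genotypes, keeping the better per variant with signs aligned to the effect allele. If the peak strengthens, give those statistics to S-PrediXcan and coloc. Your dosage weights can still tag the same haplotype, but gene P values may be optimistic, so require H4 above 0.8. Also look for coding or splice variants on the shared haplotype.

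Once the coordinates are right, compare the peak with known Holstein fertility haplotypes and defects in OMIA, in case it has already been characterised.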